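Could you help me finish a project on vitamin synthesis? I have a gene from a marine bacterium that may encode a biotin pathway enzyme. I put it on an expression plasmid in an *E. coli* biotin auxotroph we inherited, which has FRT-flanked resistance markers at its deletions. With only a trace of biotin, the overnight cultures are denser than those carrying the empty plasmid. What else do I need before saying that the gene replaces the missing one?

First find out whether the empty plasmid makes your host sick. A vector can promote lysis by an unnoticed prophage, and an insert can relieve this simply by disrupting the responsible region. More replicates would only repeat the false rescue. The evidence comes from one pairing, pBAD30 in the ϕ80-carrying strain GR536, and the mechanism is unknown, so your pairing needs its own check.

1. Grow your construct beside the plasmid-free auxotroph, the empty plasmid, and a plasmid with an unrelated insert or deleted cloning site. Add an inactive version of your enzyme if possible. This comparison matters most: if everything except the empty-plasmid culture grows similarly, your rescue is probably an artefact.

2. Record OD600 about every six minutes. Use a linear axis and look for pauses or drops below roughly 0.25, since a lysed culture can recover by morning.

3. Repeat with ample biotin. A drop that persists points away from vitamin starvation.

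4. Centrifuge samples taken around any pause, and spot tenfold supernatant dilutions on a sensitive strain in soft agar. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. Count viable cells too, because nearly normal growth can accompany high titres. Absence of plaques on a matched receptor knockout, Δ*fhuA* for ϕ80, supports the phage's identity, and genome sequencing can confirm the prophage.

5. If the control lyses, excise the markers with FLP recombinase and switch to an inactive-insert or cloning-site-deleted control. Any prophage will still be there, so verify that the replacement grows like the plasmid-free host without an early drop.

6. Claim complementation only if your gene outgrows the validated controls specifically when biotin is limiting. Establishing the reaction itself takes a biochemical assay.

If your empty plasmid passes these checks, you can keep using it.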